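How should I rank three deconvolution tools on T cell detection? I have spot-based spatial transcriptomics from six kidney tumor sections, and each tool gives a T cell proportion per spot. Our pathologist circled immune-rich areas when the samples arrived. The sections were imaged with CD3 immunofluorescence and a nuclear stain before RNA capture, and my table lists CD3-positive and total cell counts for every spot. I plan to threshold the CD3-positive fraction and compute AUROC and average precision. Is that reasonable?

Best answer: Yes, go ahead with that plan.

Benchmarks like this get into trouble when hand-drawn outlines are the only reference and everything outside them is called negative. A pathologist can leave a whole infiltrate uncircled, and a tool that finds it is then charged with false positives. That situation calls for blinded regrading before any ranking. Your labels, however, come from CD3 counts at every spot. Each negative has been measured independently of the tools, whether or not anyone drew around it, so you do not need a second reader.

1. Confirm that the fluorescence image lines up with the spot grid. Apply your usual quality filters, drop spots with no counted cells, and keep the same spots for all three tools.
2. Divide CD3-positive cells by total cells at each spot. Fix the fraction that counts as positive before looking at any tool's performance.
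3. Label all spots by that rule. The circles play no part, so a spot above the cutoff is positive wherever it lies.
4. For each tool and section, compute AUROC and average precision, using the estimated T cell proportion as the score. Report the share of positive spots too, since that is roughly the average precision of random guessing. AUROC is undefined for a section containing only one class.
5. Compute the Spearman correlation between estimated and stained fractions, which shows whether the ordering holds without a cutoff.
6. Compare the tools within each section and show all six sets of paired differences. Neighboring spots are correlated, so use sections as your replicates, or patients if some sections share a donor.

If a tool predicts many T cells where a sound stain shows none, count that against it in the ordinary way.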